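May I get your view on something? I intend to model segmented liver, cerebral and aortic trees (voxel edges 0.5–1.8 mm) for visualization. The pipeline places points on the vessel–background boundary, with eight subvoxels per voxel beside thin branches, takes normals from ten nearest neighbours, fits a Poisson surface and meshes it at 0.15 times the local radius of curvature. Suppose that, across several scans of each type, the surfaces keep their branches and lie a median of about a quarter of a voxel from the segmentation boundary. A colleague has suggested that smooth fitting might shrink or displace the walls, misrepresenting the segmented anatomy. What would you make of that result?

Your colleague's mechanism is real, since Poisson fitting can round off tight curves and narrow thin tubes. But it would show up as distance from the segmentation boundary, which you have measured. A quarter of a voxel is about 0.13–0.45 mm here, and is roughly what you would expect simply from passing a smooth surface through a voxel staircase. Widespread displacement large enough to mislead a viewer, around a voxel or more, is incompatible with that median.

If the models nevertheless proved misleading, I would look first at the thinnest branches. Large vessels can dominate a median, an unsigned distance hides consistent inward bias, and a branch can survive while becoming too narrow. A quarter-voxel inward shift would remove 25% of a one-voxel radius, but only 2.5% of a ten-voxel radius. The likeliest cause would be ten-neighbour normals drawing on opposite walls of a tiny vessel. However, your subvoxel sampling makes those neighbourhoods more local, curvature-based meshing keeps triangles small there, and retained branches argue against serious collapse. Some local calibre error is plausible, but it should be comparable to the half-voxel uncertainty already present in the boundary.

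The other thing your checks cannot see is an error in the segmentation itself, which the surface would faithfully reproduce. That limits claims about the patient's true anatomy, but has no bearing on whether the fitting represents what was segmented.

I would take the result as good evidence that the pipeline preserves branching and typically places walls within subvoxel distance of the segmentation across all three kinds of tree, which is adequate for visualization. The suggested shrinkage is unlikely to matter for that purpose. If you later want to measure small-vessel diameters or grade stenoses, you would need signed errors broken down by vessel radius.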